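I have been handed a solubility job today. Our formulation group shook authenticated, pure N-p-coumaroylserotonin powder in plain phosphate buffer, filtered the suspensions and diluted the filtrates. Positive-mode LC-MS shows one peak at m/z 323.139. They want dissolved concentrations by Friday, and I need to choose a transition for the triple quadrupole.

Normally I would tune on the standard, which can fail if the sample's peak is really an isomer. That risk arises with unknowns in biological material. In beer from Fusarium-infected malt, this mass can give cinnamoyl at 131.05 instead of coumaroyl at 147.04, because an oxygen sits on the amine half. My filtrates, though, were made from the authenticated compound and buffer alone, so I already know the identity. I will optimize 323.1 → 147.04 on the standard, calibrate in equally diluted buffer and report the concentrations after correcting for dilution.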